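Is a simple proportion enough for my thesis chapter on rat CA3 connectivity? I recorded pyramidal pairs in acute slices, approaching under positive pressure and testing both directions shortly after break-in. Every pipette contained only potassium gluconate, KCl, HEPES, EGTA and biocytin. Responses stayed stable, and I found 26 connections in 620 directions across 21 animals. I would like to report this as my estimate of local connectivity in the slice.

Your pipettes contained no ATP or GTP, which matters here. Paired recordings can miss CA3 connections when the internal includes those nucleotides, possibly because they spill during the approach and suppress transmission. With such a solution, you would need a nucleotide-free comparison before interpreting the rate. Yours had none to spill, and your responses did not run down.

Go ahead and report 26/620, or about 4.2%, with an interval allowing for clustering by animal. State the solution and cell spacing, and note as usual that slice recordings can miss weak or severed connections.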